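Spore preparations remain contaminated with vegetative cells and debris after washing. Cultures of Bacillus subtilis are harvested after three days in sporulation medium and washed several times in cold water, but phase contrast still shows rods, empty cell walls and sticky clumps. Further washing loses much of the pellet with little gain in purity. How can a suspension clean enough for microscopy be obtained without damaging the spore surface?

Use a density gradient, which separates dense, dormant spores from cells and debris without enzymes or detergents.

1. Resuspend the pellet from about 50 ml of culture in cold water and leave it at 4 °C for two or three days, changing the water daily, so that remaining cells lyse.
2. Pellet at 10,000 × g for 10 minutes and gently rinse off the loose upper layer.
3. Resuspend thoroughly in 400 µl of 20% (w/v) Histodenz or Nycodenz. Break up clumps by pipetting, since they trap spores.
4. Layer 200 µl portions over 1 ml of 50% solution and centrifuge at about 15,000 × g for 20 to 30 minutes. Spores pellet, while cells and debris remain above.
5. Remove the upper layers completely, transfer the spores to a fresh tube and wash four or five times in cold water.

Aim for over 95% phase-bright spores, repeating with a lighter load if necessary. Store at 4 °C in water, using low-binding tubes to reduce losses.

Stringy clumps usually contain DNA, so treat them beforehand with DNase I (10 µg/ml in Tris with 2.5 mM magnesium chloride, 30 minutes). If rods persist, lysozyme is the fallback, although it can adsorb to the coat and damages coat-defective mutants. If the starting culture contains mostly rods, improve sporulation first with fresh medium and stronger aeration.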